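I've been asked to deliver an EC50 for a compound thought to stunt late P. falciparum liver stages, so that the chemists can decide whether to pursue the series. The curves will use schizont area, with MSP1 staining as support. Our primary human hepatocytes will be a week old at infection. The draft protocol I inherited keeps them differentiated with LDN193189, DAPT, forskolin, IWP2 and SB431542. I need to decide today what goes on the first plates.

I should settle the medium on untreated parasites before running any dilution series, with IWP2 alone as my first candidate. Every point on the curve is scaled to the controls. If those schizonts are already stunted, I have little range left for detecting inhibition, and we could drop a useful series.

The inherited cocktail risks exactly that. It maintains the host well but supports schizonts poorly, despite three individually useful ingredients. I can't assume that pooling those three would work either.

I'll compare serum-free Williams' E/B27 with separate additions of 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, plus the cocktail. IWP2 fits best because it improves both area and MSP1. Daily treatment starts the day after plating and resumes after inoculation.

I need day-five and day-seven medians from three independent runs, matching donor and sporozoites within each. The cocktail stays only if it beats the base and every single additive.

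Direct effects of IWP2 on parasites aren't excluded, so I'll also confirm our compound's activity in base medium.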